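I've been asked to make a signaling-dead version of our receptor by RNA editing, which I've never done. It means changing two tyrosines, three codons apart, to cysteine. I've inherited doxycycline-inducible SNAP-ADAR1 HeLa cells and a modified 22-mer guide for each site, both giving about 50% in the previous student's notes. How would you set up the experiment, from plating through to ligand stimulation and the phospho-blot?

I'd transfect your two existing guides together. Their binding sites overlap, but short modified guides appear to edit and then leave, so both can act on the same transcript. Confirm this for your pair before committing to blots.

These are reasonable starting conditions:

- On day 1, plate in doxycycline at the student's concentration, and keep it present throughout.
- On day 2, reverse transfect about 100,000 cells per 24-well with 5, 10 or 20 pmol total guide, half of each, and 1.5 µl RNAiMAX. The guides share one enzyme pool, so more isn't always better.
- At 24, 48 and 72 hours, sequence RT-PCR products from DNase-treated RNA, adding DNA complementary to the guides before reverse transcription. Confirm double editing by amplicon sequencing, since Sanger can't show linkage.
- Using the best condition, transfect again at 48 hours to sustain editing while the receptor turns over. At about 72 hours, serum starve for 4 hours, and add ligand for 0, 5, 15 and 30 minutes.
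- Lyse on ice with phosphatase inhibitors, block in BSA, and blot for phosphorylated and total receptor and a downstream effector.

Include no guide, scrambled guide, each single guide and a parallel RNA well. Top up the singles with a non-overlapping benzylguanine guide to match total dose, and only stagger or redesign if the pair edits worse than these. The downstream readout matters most, because mutation itself destroys a phosphosite epitope.

Expect reduced signaling, since 50% at each site gives about 25% doubly edited transcripts if the sites are independent. For a truly dead receptor, try hyperactive E-to-Q SNAP-ADAR1, or fall back on mutant cDNA in knockout cells.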